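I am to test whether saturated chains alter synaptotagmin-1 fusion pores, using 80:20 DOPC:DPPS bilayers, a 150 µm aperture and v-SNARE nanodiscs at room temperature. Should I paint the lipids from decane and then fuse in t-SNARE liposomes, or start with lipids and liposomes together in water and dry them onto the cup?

The first route makes my test ingredient travel in a solvent. Whatever dissolves poorly tends to get left behind, so the recipe stops describing the product. Here the traveller is DPPS, which is too insoluble in decane. I would get failed membranes or ones short of DPPS, and could miss a real effect. DOPS would dissolve, but it lacks the chain packing I am studying.

So I will start from water. I will suspend the lipids at 30 mM, mix 5 µL with 1 µL of t-SNARE liposomes, and dry the droplet over the aperture under vacuum for an hour. Then I will fill the cup with buffer, press on its top to clear the plug, fill the cis chamber, and reseal with a brush dipped in plain decane. My DOPS controls will be made identically.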